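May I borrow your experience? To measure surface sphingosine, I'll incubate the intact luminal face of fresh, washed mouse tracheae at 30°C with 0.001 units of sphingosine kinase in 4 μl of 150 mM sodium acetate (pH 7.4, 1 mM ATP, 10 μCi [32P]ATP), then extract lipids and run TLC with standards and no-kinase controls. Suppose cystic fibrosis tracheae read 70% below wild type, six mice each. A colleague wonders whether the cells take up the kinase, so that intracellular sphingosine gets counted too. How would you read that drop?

Let's draw what has to meet to make a radioactive spot: kinase, sphingosine and labelled ATP. The kinase is a large protein and ATP is highly charged, so neither readily crosses an intact membrane. Endocytosis might take in roughly a percent or less of our droplet, and that would sit in endosomes with very little ATP. For uptake to create a 70% drop, that tiny fraction would have to generate most of the wild-type signal, which is implausible. An equal intracellular contribution in both groups would actually shrink the percentage difference, and our no-kinase controls cover labelling by the tissue's own enzymes.

Could the other ingredients open the cells? The sodium acetate is about isotonic, and at pH 7.4 only around 0.2% is the permeant acid, so we might shift cell pH a little but won't dissolve membranes. There is no detergent, 30°C is mild, the tracer adds negligible chemical load, and both groups get the same wash. Extraction opens everything, but it also stops the enzyme, and TLC separates the product from ATP and other labelled lipids.

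The ATP does have other effects. At 1 mM it stimulates purinergic receptors, and surface nucleotidases can consume an appreciable share of our 4 nmol. That could lower absolute recovery, but we start with a large excess over the likely picomoles of sphingosine. To explain the result, the cystic fibrosis tissue would have to cut labelling efficiency more than threefold relative to wild type, and nothing here suggests so large a difference. A sphingosine spike on each genotype would check recovery if we wanted absolute amounts.

So we read the drop as a real reduction in kinase-accessible sphingosine at the luminal surface, to about 30% of wild type. Kinase uptake is not a credible explanation. The result describes that accessible pool and doesn't tell us whether total tissue sphingosine has changed.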